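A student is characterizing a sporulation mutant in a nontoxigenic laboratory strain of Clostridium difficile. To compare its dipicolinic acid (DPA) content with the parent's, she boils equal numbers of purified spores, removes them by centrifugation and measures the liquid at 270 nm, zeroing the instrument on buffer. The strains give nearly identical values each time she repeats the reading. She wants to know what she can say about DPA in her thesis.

**Question 1. Has she shown that the mutant contains normal DPA?**

She has not. Nucleotides, proteins and other substances absorb at this wavelength, and DPA-deficient spores can yield strongly absorbing supernatants without boiling. Repeating the reading reproduces the bias. Evidence on how often this happens is limited, so her result leaves the matter open.

**Question 2. Which control matters most?**

She needs an unboiled sample of every preparation, because backgrounds differ even within a strain. Using about three preparations per strain, she should hold matched aliquots (about 2 × 10^7 spores in 1 ml) at boiling or 37°C for an hour, pellet them, and report both A270 values alongside boiled minus unboiled.

**Question 3. How does she confirm the answer?**

She adds 10 µl of each supernatant to 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, and measures fluorescence after 15 minutes (excitation 270 nm, emission 545 nm). Buffer-matched standards give concentrations. Their boiled-minus-unboiled difference, times extract volume, divided by spore count, gives DPA per spore. Terbium takes precedence if spiked DPA is recovered.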